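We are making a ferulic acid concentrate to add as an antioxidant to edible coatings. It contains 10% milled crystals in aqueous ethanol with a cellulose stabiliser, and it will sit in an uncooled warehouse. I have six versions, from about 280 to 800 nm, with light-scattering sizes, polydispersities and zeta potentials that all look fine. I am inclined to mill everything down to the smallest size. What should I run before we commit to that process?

Put all six versions under an optical microscope before you fix the milling process. Ferulic acid has appreciable solubility in aqueous ethanol, so large crystals may grow while your instrument goes on reporting the more numerous nanoparticles. A good zeta potential does not prevent this.

Harder milling can increase the danger. Solubility follows S/S₀ = exp(2γV/rRT), where S₀ is bulk solubility, γ is interfacial energy, V is molar volume, r is radius, R is the gas constant and T is absolute temperature. The smallest particles thus dissolve and feed bigger ones, and a hot warehouse will hasten the transfer.

1. Mix fresh concentrate and mount it undiluted, protected from evaporation.
2. Photograph a set number of fields at 200× and 500×, and drop versions showing needles over 2 µm long.
3. Seal the others, hold portions at room temperature and 40 °C for ten days, and look again.
4. Select from those still free of needles, even if they are coarser.

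No size cutoff borrowed from another material can replace these observations. Repeat the check on new batches and in the coating mixture, and test warehouse life separately.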